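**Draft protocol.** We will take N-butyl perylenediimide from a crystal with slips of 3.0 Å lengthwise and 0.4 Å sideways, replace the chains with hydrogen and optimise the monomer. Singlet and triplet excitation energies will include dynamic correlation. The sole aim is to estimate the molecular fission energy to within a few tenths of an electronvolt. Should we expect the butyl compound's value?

**Comments.** Poor treatment of correlation often spoils singlet–triplet gaps, but the draft provides for it.

The trimming does remove atoms that lie against a neighbour, which can distort properties of the pair. At these slips, the fission coupling could be wrong by up to about twofold, probably through lost contacts between chain and core.

However, that coupling never enters the requested quantity. The frontier orbitals have nodes at nitrogen, and capping shifts excitation energies by only about 0.05 eV or less. Expect the capped and butyl values to agree within your tolerance.

1. Cap with hydrogen and optimise as drafted.
2. Calculate both excitation energies.
3. Report twice the triplet energy minus the singlet energy.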